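Someone measuring gel pores would naturally assume that every patch of fluorescent gel is a wall. Yet loose droplets can sit inside pores, and software measuring to the nearest gel then reports diameters that are too small.

Pollen counters likewise take each stained spot for a viable grain. Some genotypes carry little blobs, probably expelled cytoplasm, which raise their apparent viability. Both programs admit the wrong objects because the outlines qualify.

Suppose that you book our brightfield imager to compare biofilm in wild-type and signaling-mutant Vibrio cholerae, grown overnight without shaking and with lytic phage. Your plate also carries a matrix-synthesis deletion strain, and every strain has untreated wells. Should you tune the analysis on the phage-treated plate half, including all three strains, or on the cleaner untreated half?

You will be accepting shapes as evidence of composition, so any mimic missing from your tuning images can slip through later. Your droplets or blobs are large aggregates that matrix-deficient cells can form after lysis. Absent from wild type, they can make a defective mutant look competent.

We recommend the treated half, because the deletion strain there shows what must not count as biofilm. Pollen blobs call for a minimum size, but these aggregates call for a maximum. Set it to reject them while retaining mature wild-type colonies, use it across the plate, and check that nearby cutoffs give the same conclusion. If the sizes overlap, ask us about matrix staining.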